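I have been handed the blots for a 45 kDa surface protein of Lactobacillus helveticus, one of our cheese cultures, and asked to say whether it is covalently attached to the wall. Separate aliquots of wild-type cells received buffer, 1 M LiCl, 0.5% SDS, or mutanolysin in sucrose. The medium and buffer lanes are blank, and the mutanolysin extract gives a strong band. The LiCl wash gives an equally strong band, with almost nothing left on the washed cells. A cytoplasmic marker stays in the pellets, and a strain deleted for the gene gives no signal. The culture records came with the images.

My first thought is about how much that mutanolysin band can tell me. Digesting peptidoglycan frees proteins that are bonded to it, but it also frees those that are tightly stuck or trapped. This causes trouble when a protein refuses to wash off and someone takes the refusal as proof of a bond. In that case I would need a strain without any sortases, a sorting-motif mutant, or chemical evidence of the linkage.

This protein does wash off, though. Nearly all of it comes away in LiCl, and salt does not break the bond that a sortase makes. I have no failure to extract that needs explaining, so I can read the blots in the ordinary way.

1. I will multiply optical density by culture volume for each sample to confirm that the lanes represent equal numbers of cells.
2. I will check that the band in the wash runs at the same size as the one in the digest. The blank deletion strain already tells me that the antibody is specific.
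3. I will put the buffer and LiCl lanes side by side in the figure, since that pair shows that the salt caused the release.
4. I will include the cytoplasmic marker, which argues against leakage from broken cells, and the washed cells, which show how little protein stayed behind.
5. I will explain that the digest was made from a separate aliquot that never saw salt. A non-covalently bound protein is expected to appear there once the wall holding it is gone.

My report will say, "The protein is released from intact cells by 1 M LiCl and is therefore non-covalently associated with the cell surface." These blots do not identify what it binds to, but they answer the question I was given, and I do not need to request any new strains.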